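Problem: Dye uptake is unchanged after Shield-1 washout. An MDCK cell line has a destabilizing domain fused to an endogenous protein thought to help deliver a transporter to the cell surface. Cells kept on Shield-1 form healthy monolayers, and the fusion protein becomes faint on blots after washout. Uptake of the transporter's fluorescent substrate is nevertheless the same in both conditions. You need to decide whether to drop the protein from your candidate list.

Possible cause: Transport may be reduced in both conditions. Shield-1 may stabilize too little protein, or the fusion may work poorly. Healthy monolayers do not exclude this, and setting the Shield-1 wells to 100% hides it.

Check: Plate the unedited parent beside the engineered line at matched confluence, each with and without Shield-1. Measure background-corrected initial uptake per cell with identical instrument settings. Divide each engineered rate by the parental rate under the same treatment, and calculate confidence intervals.

Interpretation: If both ratios are similarly low, the line was impaired before washout, and the experiment cannot show that normal protein levels are dispensable. Examine independent clones, titrate Shield-1 and compare abundance with the parent using an antibody to the native protein. Failure of extra ligand to restore uptake is inconclusive. If both ratios are near one, the original comparison holds, but residual protein or a paralogue could be doing the work.

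Action: In either case, keep the candidate until you have tested a knockout, made inducible if the gene is essential.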